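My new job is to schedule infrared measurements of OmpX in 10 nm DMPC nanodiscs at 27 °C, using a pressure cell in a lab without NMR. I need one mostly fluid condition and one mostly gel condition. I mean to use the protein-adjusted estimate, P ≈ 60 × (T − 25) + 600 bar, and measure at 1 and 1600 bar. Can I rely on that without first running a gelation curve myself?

Yes, I can plan on it, because my protein, lipid and disc size are the ones the formula describes, and 27 °C is within its 25–35 °C range. It includes the roughly 600 bar delay from OmpX that an empty-disc value would miss. My midpoint comes to about 720 bar, and both settings are far from it.

Pinning down the boundary, or changing the system, would call for the loaded discs' own lipid proton curve. For this job, I'll book 1 and 1600 bar and report the two phases as estimates.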